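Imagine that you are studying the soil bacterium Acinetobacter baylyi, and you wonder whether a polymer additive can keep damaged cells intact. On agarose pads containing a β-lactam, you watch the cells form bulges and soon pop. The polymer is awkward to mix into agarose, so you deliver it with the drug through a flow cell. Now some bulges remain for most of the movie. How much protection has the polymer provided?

You cannot tell yet, because you also introduced flow. Bulges burst because they grow, and even a gentle current can detach them, leaving spheres that stop growing and persist. So repeat the run without polymer, keeping the device, flow rate, drug and medium switch identical, and make that your baseline. Whenever a gap opens or a bulge moves independently, score detachment as an outcome competing with rupture. The evidence is thin and comes from E. coli, so check whether your longest survivors separated and then stopped enlarging.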